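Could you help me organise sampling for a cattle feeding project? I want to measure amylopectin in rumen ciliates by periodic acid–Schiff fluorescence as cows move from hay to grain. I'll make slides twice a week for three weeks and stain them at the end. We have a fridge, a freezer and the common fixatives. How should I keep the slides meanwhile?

Alcohol is customary because it retains soluble glycogen, but amylopectin is insoluble, and alcohol may cost you signal. Toxoplasma cysts from mouse brain stain more dimly after methanol fixation and storage at −20 °C than after paraformaldehyde and cold buffer, while keeping their trend. For ciliates that is unconfirmed, so compare both on replicate slides from one amylopectin-rich sample, matching storage time, staining and exposure. Begin with 4% paraformaldehyde in phosphate-buffered saline for 30 minutes, store in plain buffer at 4 °C, and use a single method across both diets.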